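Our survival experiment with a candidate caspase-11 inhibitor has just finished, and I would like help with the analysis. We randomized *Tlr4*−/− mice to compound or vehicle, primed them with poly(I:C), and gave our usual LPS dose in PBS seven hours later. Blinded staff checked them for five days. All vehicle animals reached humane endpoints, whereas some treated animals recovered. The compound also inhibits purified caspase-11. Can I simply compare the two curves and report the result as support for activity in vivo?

Yes, the ordinary comparison is right here. This model misleads when the LPS challenge is mild enough that death still needs TLR4, as can happen despite poly(I:C) priming. A TLR4 blocker then looks like a caspase-11 inhibitor, and the dose must be raised until primed TLR4 knockouts succumb. Your mice all lack TLR4, and your controls reached their endpoints anyway. The challenge is therefore already sufficient, and the compound had no TLR4 to block. You have no reason to titrate again.

Plot Kaplan–Meier curves from the time of LPS injection, counting humane euthanasia as an event and censoring survivors at day five. Run a log-rank test, and report group sizes and survival with confidence intervals. Five days comfortably covers the slower decline of this strain. Incomplete rescue is expected, since even deleting caspase-11 often saves only a minority under such a challenge.

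If the difference holds, describe it as TLR4-independent protection consistent with caspase-11 inhibition. Present the enzyme data alongside it, because survival alone cannot exclude a downstream target such as gasdermin D.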